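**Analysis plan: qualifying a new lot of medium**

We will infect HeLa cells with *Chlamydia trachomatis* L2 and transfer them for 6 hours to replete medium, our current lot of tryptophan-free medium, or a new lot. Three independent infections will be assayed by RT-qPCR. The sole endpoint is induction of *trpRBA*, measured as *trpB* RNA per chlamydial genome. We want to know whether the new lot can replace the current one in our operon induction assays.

Withdrawal alone is an adequate treatment for this endpoint. It falls short when the question is whether starvation lowers the *ytgCR* 3′:5′ ratio, because that ratio can hold steady while starvation markers rise. A negative there needs checking with 120 µM indolmycin in the tryptophan-free medium. Our only endpoint is *trpRBA* induction, which the medium itself produces, at about 100-fold in 6 hours. We will therefore use the three planned conditions.

For each sample, we will convert Cq values to copies using standard curves and divide *trpB* RNA copies by genome copies from a matched well. Reactions without reverse transcriptase will check for DNA carryover. Within each infection, we will divide each lot's value by the replete value and take the base-2 logarithm. We will report each lot's mean induction and the paired differences between lots.

If the current lot fails to induce strongly, we will repeat the run. We will accept the new lot if its induction is within our chosen twofold margin of the current lot's in all three infections.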